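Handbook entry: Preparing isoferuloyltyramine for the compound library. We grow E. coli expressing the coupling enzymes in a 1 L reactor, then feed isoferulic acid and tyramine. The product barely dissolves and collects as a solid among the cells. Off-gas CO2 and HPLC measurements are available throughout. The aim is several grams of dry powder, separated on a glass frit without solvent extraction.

These settings come from feruloyltyramine, so confirm them for this product.

1. Add no seed crystals. Although seeding normally gives larger particles, in live broth it can clog the frit without improving titer. The evidence is limited, so time any seeded filtration against an unseeded control.
2. Use defined salts medium at pH 7 and 22–28 °C, where only the product precipitates.
3. At OD600 50–75, feed the acid at about 5 mM/h with 10% excess tyramine. Faster feeding risks metabolic collapse.
4. Let dissolved product overshoot, because it falls once solids form unaided. Respiration may halve for up to several hours. A lasting drop with accumulating substrate calls for slower feeding early, or harvest late.
5. Assay supernatant and whole broth dissolved in pH 11 buffer. The difference is your solid.
6. Vacuum-filter immediately through 16–40 µm sintered glass, which passes cells. Stored broth filters worse.
7. Wash once or twice with 30–50 mL of 2% HCl and dry. Check filtrate loss and mass purity, since HPLC peak area misses salts and cell debris.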